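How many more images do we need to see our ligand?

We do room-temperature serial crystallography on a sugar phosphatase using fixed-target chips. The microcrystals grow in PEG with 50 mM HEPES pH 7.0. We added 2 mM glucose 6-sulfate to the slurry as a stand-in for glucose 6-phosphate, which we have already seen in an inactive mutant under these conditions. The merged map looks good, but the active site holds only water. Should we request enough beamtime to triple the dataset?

Best answer: Measure inhibition against pH before booking anything, because more images cannot fill an empty site. A charged analogue can lose about a hundredfold in potency over 2.5 pH units and be invisible where the substrate binds well. One plausible reason is that a phosphate can accept a proton while a sulfate ester stays ionized, so neighboring carboxylates may have to be protonated instead. Your mutant therefore cannot vouch for this ligand.

1. Determine IC50 at fixed substrate concentration at several pH values, from 7.0 to well past the activity optimum. Measure Km at each.

2. If inhibition is competitive, calculate Ki = IC50/(1 + [S]/Km), where [S] is substrate concentration. At ligand concentration [L], occupancy is at best about [L]/([L] + Ki), since competing ions and packing can weaken binding. If binding is already tight at 7.0, no shift is needed.

3. Grow the microcrystals as usual, let them settle, and exchange the liquid for fresh precipitant solution at the most inhibitory pH they tolerate. Use several hundred millimolar buffer so that neither the remaining liquor nor the ligand moves the pH.

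4. Include the analogue near its solubility limit, and try 10–25 minutes on a small aliquot first.

5. Maintain that pH, buffer and ligand concentration during chip loading, and in the cryoprotectant if you ever freeze a batch. If diffraction deteriorates, shorten the exposure or change pH in stages.

6. Look for the entire ligand in an omit map, and orient it by the ring substituents. An isolated tetrahedral peak suggests free sulfate or phosphate. If the pocket is still vacant, reconsider pH before longer soaks or cocrystallization.

The evidence for this approach is narrow, and removing competing salts may account for some of the benefit, so let your own inhibition curves decide.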